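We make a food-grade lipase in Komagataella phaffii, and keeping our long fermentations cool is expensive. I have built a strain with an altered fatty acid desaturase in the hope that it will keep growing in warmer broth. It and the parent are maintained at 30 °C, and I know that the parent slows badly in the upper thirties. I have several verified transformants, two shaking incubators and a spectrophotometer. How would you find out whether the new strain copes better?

Most people would move both strains into the warm incubator and compare one growth curve. That can miss a useful strain entirely, because the benefit may be undetectable for the first day or two. One untested explanation is that cells start out using proteins and lipids made at 30 °C. Diluting those takes divisions, which a saturated flask no longer provides. I would compare the strains after about a week of daily transfers.

1. Find a temperature that clearly impairs your parent without stopping it, and hold it within 0.5 °C. Excessive heat can overwhelm both strains.
2. Raise five separate colonies of each strain in YPD at 30 °C. Never pool the resulting lineages.
3. Seed each into 20 mL of YPD at OD600 0.1, and shake at 200 rpm at your chosen temperature.
4. Read OD600 at 24-hour intervals, each time reseeding fresh medium to 0.1. For a final volume of 20 mL, the inoculum in millilitres is 2 divided by the reading.
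5. Commit to seven passages, however discouraging the first two look. Graph every reading, and keep going until both strains' daily densities have levelled off. Make that decision from the trends, without consulting significance tests.
6. Decide beforehand to average the last three passages for each lineage. Run a two-sided Welch's t-test on those five means per strain, since repeated readings of a lineage are not separate replicates.

Look for a gap that recurs on consecutive days and across lineages. An abrupt improvement in a single flask may be a spontaneous mutant, and your other transformants let you check that. Use the second incubator for the same series at 30 °C, which will reveal whether the strain simply grows better at either temperature. Daily density blends lag, rate and yield, so take a full curve late in the series if you need the rate.

The expected delay rests on limited evidence from S. cerevisiae, and your own graph will show how long it lasts in Komagataella.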